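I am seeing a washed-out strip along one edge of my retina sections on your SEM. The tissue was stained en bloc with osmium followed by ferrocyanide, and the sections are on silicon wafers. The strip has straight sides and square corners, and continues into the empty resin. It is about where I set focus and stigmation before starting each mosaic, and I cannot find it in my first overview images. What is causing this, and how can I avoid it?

This is almost certainly a beam mark from focusing, since staining faults would not have square corners or extend into empty resin. Repeated scanning thins the resin and deposits carbon, changing the contrast.

- Focus and stigmate on spare tissue outside the mosaic, using a small window and short dwell, and blank the beam when idle.
- If you must focus within the mosaic, try pre-exposing the whole area at low dose to even out the resin's response.
- If the strip fades with time, charging is contributing, so check the wafer's grounding and add about 5 nm of carbon if needed.

To confirm, focus on a fresh spot for your usual time, then zoom out and look for a new rectangle. Existing marks are usually permanent, but local contrast normalisation often rescues the images.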